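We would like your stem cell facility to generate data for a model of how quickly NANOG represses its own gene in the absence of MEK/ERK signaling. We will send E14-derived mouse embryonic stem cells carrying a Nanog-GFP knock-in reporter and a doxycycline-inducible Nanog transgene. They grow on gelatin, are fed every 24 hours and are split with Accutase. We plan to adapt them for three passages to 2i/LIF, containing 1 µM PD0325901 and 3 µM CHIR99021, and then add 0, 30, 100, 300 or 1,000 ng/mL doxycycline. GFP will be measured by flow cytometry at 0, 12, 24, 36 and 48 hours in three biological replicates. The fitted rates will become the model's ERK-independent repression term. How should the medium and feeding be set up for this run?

The usual setup would be serum-free N2B27 with 2i/LIF, changed daily. That recipe was established to keep cells undifferentiated, however, whereas your model needs ERK activity to be negligible throughout the measurement.

Three passages should deal with carryover from the previous medium, and omitting serum removes a variable source of growth factors. CHIR99021 and LIF affect Nanog, but they are the same at every doxycycline dose, so the uninduced cultures provide the baseline.

What remains is whether 1 µM PD0325901 keeps ERK off. Inhibiting MEK relieves negative feedback on RAF, while LIF, insulin and autocrine FGF4 continue to stimulate the pathway. Activity could therefore rebound between feeds or pulse after them, even in healthy-looking colonies. With daily feeding, your samples would also alternate between 12-hour-old and 24-hour-old medium. Any resulting ERK effect would be absorbed into the term you call ERK-independent.

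I would use N2B27 with LIF and your stated inhibitor concentrations, changing it completely every 12 hours from one day before induction. Use prewarmed, gas-equilibrated medium with freshly added inhibitors and, from time zero, the appropriate doxycycline dose. Seed separate wells for each time point, sparsely enough to avoid splitting, and harvest just before feeding.

Before the main run, blot for phospho-ERK and total ERK at about 30 minutes, 4 hours and 12 hours after a feed, on both days, at zero and maximum doxycycline. Include an inhibitor-withdrawn control and a 3 µM PD0325901 comparison, and adopt the higher dose if it lowers residual signal without harming the cells.

Also measure endogenous Nanog pre-mRNA over the first few hours of induction, because unless your GFP is destabilized, its decline may mainly reflect protein turnover and dilution.

I am fairly confident you will see dose-dependent repression, but only moderately confident that 1 µM will justify calling its rate ERK-independent.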